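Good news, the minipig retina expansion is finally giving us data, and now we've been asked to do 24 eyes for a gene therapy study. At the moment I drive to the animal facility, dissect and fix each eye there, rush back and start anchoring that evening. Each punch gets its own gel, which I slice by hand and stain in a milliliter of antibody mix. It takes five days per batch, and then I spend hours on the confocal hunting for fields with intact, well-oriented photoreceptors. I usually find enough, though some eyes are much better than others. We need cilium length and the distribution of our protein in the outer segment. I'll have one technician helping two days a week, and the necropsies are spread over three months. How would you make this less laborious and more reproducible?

I'd freeze the fixed eyes as they arrive and expand cryosections in batches. That removes the evening rush, gives you oriented photoreceptors, and leaves spare tissue for repeats.

1. Pilot this on a spare eye against your current method. Alongside your usual fixation, try 4% paraformaldehyde for 3 hours, then 2% for 24 hours, keeping denaturation at 95°C for 90 minutes. Brief fixation can leave outer segments broken and swollen, and this schedule protects them in dog retina while still allowing fourfold expansion. Minipig may differ, so check outer segment shape with an opsin stain, expansion, cilium length and your protein's signal before committing study eyes.

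2. Standardize collection, since delay and fixation probably explain much of the variation between eyes. Record time from death, open each eye promptly, and fix for a set time. With the long schedule it can travel in fixative, and otherwise in cold PBS. Facility staff could take this over with a prepared kit.

3. Take matched pieces inside and outside the treated area, using the injection map and keeping the choroid attached. Cryoprotect through 15% and 30% sucrose, freeze in OCT, and store at -80°C.

4. Cut 20 µm sections along the photoreceptor axis. Check one with a quick stain so that poor orientation costs you an hour instead of five days.

5. Run four batches of six eyes, mixing treatment groups and including a section from one reference block each time. Have your technician section on one day and gel on the other, and reserve single lots of acrylate and antibodies.

6. Trim gels to the photoreceptor strip and stain them shrunk in PBS, where 200 to 300 µL in a small well usually suffices.

7. Mount on polylysine, take a low-magnification overview, and queue stacks at regular intervals. Code the samples and set exclusion rules beforehand, because hunting for beautiful cells could hide a treatment effect.

8. Measure about 30 to 50 cilia per region in 3D, correcting for each gel's expansion factor. Profile your protein from base to tip at fixed imaging settings, and treat the animal as the statistical unit.

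If cryosections damage the outer segments too much in the pilot, use 100 µm vibratome slices, gel them as eyes arrive, and batch the staining.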